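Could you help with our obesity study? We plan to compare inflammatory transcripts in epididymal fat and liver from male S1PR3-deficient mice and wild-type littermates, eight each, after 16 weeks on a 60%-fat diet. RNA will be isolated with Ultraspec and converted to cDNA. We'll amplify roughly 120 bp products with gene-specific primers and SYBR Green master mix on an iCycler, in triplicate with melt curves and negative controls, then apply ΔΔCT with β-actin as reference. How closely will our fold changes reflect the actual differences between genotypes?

One thing to weigh is unequal amplification efficiency. It sounds serious over thirty cycles, but most of it cancels because each gene is compared with itself across genotypes. The error compounds only over the cycles separating your groups. If a target amplifies at 90% efficiency and β-actin is steady, a true twofold change reads as about 2.1 and a fourfold change as about 4.5. Short products with clean melt curves usually perform that well, and a cDNA dilution series will confirm it.

The other consideration is whether β-actin shifts with genotype, since inflamed fat and liver change in cellular composition. Both groups share the same diet, which limits this, and a spurious twofold result would require a full-cycle shift. Compare β-actin CT values at equal RNA input, and check a second reference if they differ.

Your fold changes should reflect the real differences well in direction and approximate size, with technical error of roughly 10–30%, probably less than the variation between mice. Go ahead with ΔΔCT, analysing each tissue separately and doing statistics on each mouse's ΔCT. Changes of twofold or more should be credible, while those around 1.2-fold will be hard to resolve. The results describe whole-tissue transcript abundance, including any contribution from recruited immune cells.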